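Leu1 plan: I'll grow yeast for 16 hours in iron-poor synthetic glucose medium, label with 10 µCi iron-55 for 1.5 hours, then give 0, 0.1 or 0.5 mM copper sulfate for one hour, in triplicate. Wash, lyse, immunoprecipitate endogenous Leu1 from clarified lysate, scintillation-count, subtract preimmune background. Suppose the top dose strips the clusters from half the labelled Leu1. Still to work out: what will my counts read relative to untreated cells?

We are counting iron-55 that stays bound to Leu1 through the washes. Released iron washes away, so after background subtraction, counts should follow the labelled clusters remaining.

Could copper lower the amount of Leu1 we recover? To mimic the effect, about half would have to be degraded or become insoluble within an hour. Leu1 is abundant and fairly long-lived, so slower synthesis would do little, and losing protein that has already shed its cluster costs no further counts. Substantial loss of intact Leu1 seems unlikely, and a blot of the clarified lysate would show it.

Next, we have no explicit chase, so could labelling continue during treatment? If incorporation stayed linear, controls would rise from 1.5 to 2.5 units. Treated cells would keep 0.75 and gain between zero and one, reading 30–70% of control. But 10 µCi is only roughly 1–20 nmol of iron, depending on specific activity. A billion iron-starved cells, each million taking up roughly 0.1–1 pmol per minute, could import about 9–90 nmol in 90 minutes. In a typical dense labelling suspension, most available tracer should therefore be inside before copper arrives, with incorporation slowing. Internal iron can still supply some new clusters, but we should sit well within those extremes. An untreated sample taken when copper is added would measure that drift.

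So we expect the 0.5 mM sample to read roughly 50% of untreated counts, after preimmune subtraction and for equal lysate input. The 0.1 mM sample should fall between that and the control.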